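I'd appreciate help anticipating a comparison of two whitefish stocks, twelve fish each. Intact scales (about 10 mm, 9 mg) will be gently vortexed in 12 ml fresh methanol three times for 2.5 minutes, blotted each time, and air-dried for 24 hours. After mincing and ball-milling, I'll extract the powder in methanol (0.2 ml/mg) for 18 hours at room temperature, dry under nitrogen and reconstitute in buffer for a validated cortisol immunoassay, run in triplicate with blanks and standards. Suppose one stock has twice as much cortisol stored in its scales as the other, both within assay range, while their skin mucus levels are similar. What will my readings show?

I notice that the wash and the extraction use the same solvent, so I first ask whether washing could remove stored cortisol along with the mucus. Some loss is plausible, since scales are thin and cortisol dissolves well in methanol. However, the washes total 7.5 minutes on intact plates of mineralised collagen, whereas extraction lasts 144 times longer and acts on powder. Methanol also swells collagen less than water does. I would expect the washes to remove surface material and some shallow cortisol while leaving much of the internal store.

Would that loss change the comparison? Leaching should be approximately proportional to the amount present. If both stocks lost, say, 20%, contents of two and one would become 1.6 and 0.8, preserving the ratio. To erase the difference, the richer stock would have to retain only half the fraction that the other does, or both would have to be stripped nearly to blank levels. Neither seems likely with brief, identical washes of similarly sized, intact scales.

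Residual mucus could instead add a similar amount to both stocks and compress the ratio. But it would have to equal the lower stock's entire scale signal to reduce twofold to 1.5-fold, which is unlikely after three fresh 12 ml washes with blotting.

I expect your readings to show about twice as much cortisol per milligram of scale in the richer stock, with individual scatter around each mean. Absolute values may fall somewhat below the true contents through washing and extraction losses, but the stock difference should remain.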